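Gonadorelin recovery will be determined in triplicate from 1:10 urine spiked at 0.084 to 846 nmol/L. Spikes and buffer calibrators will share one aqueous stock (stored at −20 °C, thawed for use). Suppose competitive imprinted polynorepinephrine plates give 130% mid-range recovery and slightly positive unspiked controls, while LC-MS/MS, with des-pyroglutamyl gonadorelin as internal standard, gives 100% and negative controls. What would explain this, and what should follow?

I start from how a competitive plate reports: anything that lowers tracer binding or signal is read as extra gonadorelin. Urine, even at 1:10, brings salts, peptides and metabolites that the buffer calibrators lack, and these could occupy imprinted sites or alter binding to polynorepinephrine.

Could freezing and thawing have degraded the stock? To give 130%, the calibrators would need to be about 23% weaker than the spikes. Both come from the same stock, so any storage loss cancels, and it couldn't make unspiked urine positive. Degraded internal standard, added equally to samples and calibrators, would likewise cancel. I can dismiss that explanation.

Could the plates be seeing real endogenous peptide? Intact gonadorelin sufficient to add 30% to a mid-range spike should also appear by LC-MS/MS, which finds negative controls and full recovery. Cross-reacting fragments could contribute, but they would be part of the urine interference. The blank needn't equal the whole excess either, because on a logarithmic competition curve a modest signal drop can give a small apparent concentration at zero and a larger absolute error at mid-range.

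I therefore read this as a positive urine matrix bias in the plate assay, with LC-MS/MS giving the right answer. I would prepare calibrators in pooled blank urine at 1:10, then recheck recovery in several individual urines, since blank subtraction alone may leave proportional bias. If the bias varies between donors, I would dilute further where sensitivity allows or add solid-phase cleanup. I would set the detection cutoff from blank urines and confirm positives by LC-MS/MS.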